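To identify how a bacterium makes its brown pigment, microbiologists look for the precursor in its broth. For pyomelanin, that compound can be abundant at first colour but undetectable after further darkening, probably through oxidation. A mature culture can thus point to the wrong pathway.

Insect rearers comparing feeds can be similarly misled. One moist feed heats early and cools, while another warms late, so their harvest temperatures agree and overheating goes unnoticed. Both endpoints omit an episode that is already over.

**Exercise**

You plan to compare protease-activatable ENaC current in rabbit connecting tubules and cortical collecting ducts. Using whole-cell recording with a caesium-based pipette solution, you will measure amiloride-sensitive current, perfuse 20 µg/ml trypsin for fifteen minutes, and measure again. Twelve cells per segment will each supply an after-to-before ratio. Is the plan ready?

**Solution**

Nothing is measured between the trigger and a distant endpoint, so a quick change could reverse, or a slow one catch up, unseen. The activated current may dwindle like the precursor, and the segments may converge like the feeds. You could wrongly report a small, uniform reserve.

For rabbits this is a suspicion. In mice, the response usually peaks within 3–5 minutes before declining, probably through channel degradation. Their late connecting tubules and early collecting ducts also run up without trypsin, an extra bias that needs its own control.

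Revise the plan to cycle 4 µM amiloride every two minutes throughout, and add mock-exchange cells for each segment. Use pilots to confirm or replace +3 minutes as the common reading time before collecting data. Divide each cell's amiloride-sensitive current at that time by its −1 minute value, then subtract the segment's mean mock ratio.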